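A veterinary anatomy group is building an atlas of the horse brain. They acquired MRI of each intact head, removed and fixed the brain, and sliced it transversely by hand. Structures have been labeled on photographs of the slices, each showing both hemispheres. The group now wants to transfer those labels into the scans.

Start with what happens to the tissue. A photographed point x came from some MRI position T(x). Within a hemisphere, handling bends tissue gradually, so T is smooth. Across the fissure, tissue is largely unconnected. The gap can widen or narrow, and the halves can apparently slide lengthwise.

Suppose they advance by a and b. A knife at depth z then exposes original depths z − a and z − b. Even a perfect plane thus contains a step of size |a − b| in MRI, which one gently curved sheet cannot follow. We need two mappings, each estimated with its own 3D hemisphere mask.

Photographs and MRI share structure more than brightness. Convert the photograph to grayscale at scan resolution, and encode each pixel's resemblance to its eight neighbors in both images, giving MIND descriptors. Minimize their summed Euclidean distance with a bounded, gradient-free search.

For each mask, position is the largest unknown, so first explore rigid poses over roughly 20 mm and 30° per axis, refining good candidates at increasing resolution. Absorb overall shrinkage with a 3D affine fit. Next, model local stretch by in-plane movements of about 32 evenly spaced points with Gaussian radial basis interpolation.

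Bending also changes depth, and stretching anatomy from the wrong level only distorts it. Hence the last stage must vary all three components jointly. Human slabs can need 6 to 7 mm, so leave considerably more than 3 mm available.

Finally, the callosum is continuous, so the mappings must meet:

T(x) = w(x)T_left(x) + (1 − w(x))T_right(x).

A plausible, untested w ramps smoothly from one to zero across the midline. Adjust its width for callosal agreement without folds.

Inspect gray-white contours at every stage and after blending, and question Jacobian changes far above a tenth. Sliding is an inference and the benefit of blending rests on appearance, so verify independent equine landmarks before carrying labels through T.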